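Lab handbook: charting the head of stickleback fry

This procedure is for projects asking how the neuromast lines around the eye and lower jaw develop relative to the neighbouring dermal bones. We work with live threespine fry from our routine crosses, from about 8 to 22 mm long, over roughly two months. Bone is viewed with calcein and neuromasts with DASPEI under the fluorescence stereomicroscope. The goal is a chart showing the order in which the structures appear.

1. **Divide each clutch into a bone cohort and a neuromast stock.** Staining one set of fry with both dyes every week seems economical, but successive DASPEI treatments make neuromast labelling unreliable. The cause is unknown, the evidence amounts to informal observation, and experience differs among labs, which is why step 5 is included.

2. **House the bone cohort individually and use calcein alone.** Stain weekly for 10 minutes at 0.2% in zebrafish embryo medium. Calcein can be repeated, and individual housing preserves each fish's identity.

3. **Sample the stock across the size range, using each fry once.** Give the same calcein bath, wait one to two days, and stain for 15 minutes with 0.025% DASPEI in embryo medium. Photograph the head and record length. Never return these fry to the stock, where they could be stained again.

4. **Inspect the images early.** Earlier bones should stay identifiable as new ones form, and bones and neuromasts should both be distinct at every size. The procedure works for flank plates, so confirm that it also resolves the crowded head.

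5. **Run a comparison alongside.** Restain a few spare fry with DASPEI throughout the two months. At each session, compare their counts and brightness with those of stage-matched siblings getting their first dose. Use the same handling, anaesthesia and imaging so that staining history is the only difference.

6. **Act on the comparison.** A decline in both groups calls for examining stage, handling and the dye before continuing. A decline confined to restained fry means keeping the groups separate. Good, matching labelling throughout makes restaining reasonable.

Separate groups are practical, without being proven superior, and they cost more fry and yield no individual neuromast histories. If a cross is small or you need those histories, do step 5 first. Otherwise, begin at step 1 and assemble the chart by body length.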